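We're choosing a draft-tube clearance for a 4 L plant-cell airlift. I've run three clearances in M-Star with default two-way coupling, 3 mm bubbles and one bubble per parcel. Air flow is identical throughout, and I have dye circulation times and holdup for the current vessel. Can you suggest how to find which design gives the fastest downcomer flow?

Average the downcomer velocity over the same cross-section in each run, discarding start-up and covering several circulations, then rank the designs. M-Star's square-root default for parcel force weakens circulation when each parcel stands for many bubbles. Yours each hold one, and one raised to any exponent is one, so the liquid already receives the full force and the coupling needs no change. Check the current design against your dye times and holdup, and choose the fastest clearance provided its lead exceeds the variation between averaging windows and survives grid refinement.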